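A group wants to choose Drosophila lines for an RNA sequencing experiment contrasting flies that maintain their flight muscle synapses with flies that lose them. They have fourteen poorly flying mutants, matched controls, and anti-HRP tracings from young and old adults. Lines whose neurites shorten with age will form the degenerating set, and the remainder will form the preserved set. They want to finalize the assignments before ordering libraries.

The preserved set is defined entirely by a membrane stain. Traced length equals length bearing intact synapses plus length lacking them. Deterioration converts the first into the second without reducing the sum, and growth can raise it. Declining lines would therefore enter the preserved set and blur the expression contrast.

A bouton that loses Synapsin or dPak, however, leaves the positive count while remaining visible by HRP. So co-stain, calculate 100 × positive boutons / HRP-identified boutons for each marker, and group lines by age-related loss beyond their own controls. Pilot this first, since the evidence is limited.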